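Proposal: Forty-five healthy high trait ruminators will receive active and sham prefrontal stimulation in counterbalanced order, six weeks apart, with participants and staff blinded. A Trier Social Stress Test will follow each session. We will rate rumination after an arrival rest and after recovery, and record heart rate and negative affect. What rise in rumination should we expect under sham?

Review: Expectations about stimulation are the obvious concern, but blinding addresses them.

My concern is that half the sham sessions involve people who already know the challenge. Experience tends to shrink a response, probably through adaptation. Mice with poor coordination can look normal on a rotating rod after previous sessions, possibly because practice lets them compensate.

Volunteers who receive sham second are your practised animals. They will pull the sham average down, leaving stimulation little to prevent. Expect reliable increases over the arrival score in roughly 40% at the first visit, but only a few percent at the second, even with heart rate and negative affect rising again. Counterbalancing cannot bring the response back.

About a third may end the second visit reliably below their arrival score. Do not read that as reversal, because rumination can decline before the stressor starts. Please add a rating between stimulation and the stress test, retain the resting one, and report increases and decreases against both at each visit. I would prefer parallel groups with one exposure. If you keep the crossover, prespecify a first-visit comparison and recalculate its power.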